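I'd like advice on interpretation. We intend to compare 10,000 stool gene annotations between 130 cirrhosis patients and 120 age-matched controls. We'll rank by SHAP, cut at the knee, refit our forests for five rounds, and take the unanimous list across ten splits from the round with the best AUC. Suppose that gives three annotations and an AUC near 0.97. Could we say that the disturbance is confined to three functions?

You would be using success at prediction to judge whether a list is complete. When a distinction is easy, a few clues suffice, and throwing away the rest carries no penalty. Demanding agreement among all runs then removes any clue whose rank fluctuates.

An AUC that high would put your cohort among the easy cases. Many functions could differ in cirrhosis and still be pruned or miss one split's cutoff, so three could badly understate the disturbance.

I wouldn't make that claim. Save each round's list and go back to the earlier ones: a much longer list at similar AUC would suggest that pruning had discarded useful annotations. The metric matters too, since SHAP can leave far less consensus than averaged Gini with no evident difference in accuracy. Experience varies between labs, so check by repeating the selection on your existing splits with normalised Gini importance averaged over 20 forests each, and comparing selection frequencies. Choose the round on both list size and AUC, then confirm the candidates in an independent cohort.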